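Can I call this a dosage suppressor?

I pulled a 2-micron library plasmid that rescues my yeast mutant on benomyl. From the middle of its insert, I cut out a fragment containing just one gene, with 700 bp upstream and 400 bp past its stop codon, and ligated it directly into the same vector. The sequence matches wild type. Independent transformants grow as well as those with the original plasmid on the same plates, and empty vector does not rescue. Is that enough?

Yes. That reading becomes unsafe when an insert ends inside the gene, adding a vector-encoded tail, or when confirmation relies on a tagged protein. An altered terminus could then be responsible for the rescue.

Your gene came from the middle of the insert and kept its own stop codon and flanking DNA, so both plasmids encode the normal, untagged protein. You have already compared them with empty vector on shared plates. Go ahead and report dosage suppression of benomyl sensitivity under those conditions. You need no additional constructs for that claim.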